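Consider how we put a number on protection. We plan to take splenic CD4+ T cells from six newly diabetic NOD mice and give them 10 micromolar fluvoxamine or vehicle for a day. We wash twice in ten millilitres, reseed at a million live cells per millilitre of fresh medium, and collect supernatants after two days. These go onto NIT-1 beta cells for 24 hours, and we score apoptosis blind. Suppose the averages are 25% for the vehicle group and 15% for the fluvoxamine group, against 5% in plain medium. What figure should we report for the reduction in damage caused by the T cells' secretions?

The quantity wanted is the apoptosis attributable to the supernatants, so the 5% that occurs in plain medium has to be removed from both groups. Vehicle supernatant adds 20 percentage points and fluvoxamine supernatant adds 10. Comparing 25% directly with 15% would give 40%, which counts background death as T cell damage.

That calculation could mislead if fluvoxamine travelled with the supernatant and protected the beta cells directly. Assuming about 100 μL remains after each spin, two 10 mL washes dilute free drug roughly ten thousandfold, to about 1 nM before reseeding dilutes it further. Drug inside the cells is the larger route, because fluvoxamine is a lipophilic amine that accumulates in membranes and acidic compartments. However, a million T cells occupy only about 0.2 μL. Even hundredfold accumulation, with none lost in washing and all released afterwards, would give roughly 0.2 μM, or 2% of the treatment concentration. Efflux during the washes and binding to serum would make the free level lower, probably tens of nanomolar or less. That could engage some high-affinity targets, but is unlikely to halve beta cell killing. Adding that much drug to vehicle supernatant would confirm the point if required.

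Fewer secreting cells could also produce a gentler supernatant. Reseeding at equal live cell density removes differences arising during treatment, and a twofold gap is unlikely to open afterwards without strong growth or death. Any smaller difference would still be part of the pretreatment's effect on what the culture secretes.

The figure to report is a 50% reduction in supernatant-induced apoptosis above background, calculated as (25 − 15)/(25 − 5). The raw values of 25%, 15% and 5% should accompany it, showing the absolute fall of 10 percentage points, with the uncertainty taken from the six paired mice.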